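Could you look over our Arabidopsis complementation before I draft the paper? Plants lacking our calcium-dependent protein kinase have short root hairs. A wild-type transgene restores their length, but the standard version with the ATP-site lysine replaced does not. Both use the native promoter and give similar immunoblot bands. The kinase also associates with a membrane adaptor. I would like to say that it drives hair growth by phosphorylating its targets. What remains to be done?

You need to switch the kinase off from outside its active site. Replacing that lysine may also disturb conformation or adaptor binding, which band intensity cannot reveal, and another ATP-site mutation could do the same.

Make single substitutions at calcium-contacting residues in the EF hands, avoiding positions that pack domains together. The hands contribute unequally, so screen for a variant that really loses calcium-stimulated activity. Also build a fragment without the kinase domain, preserving the whole adaptor-binding region and any membrane-targeting signal.

Introduce these into null plants alongside your existing constructs, and choose lines with matched expression. For each, record kinase activity, preferably from roots, beside hair length.

Give a rescue more weight than a failure. One verified inactive variant with normal hairs argues that phosphorylation is dispensable, despite your lysine mutant. Check it for weak activity, because an EF-hand mutant retains its catalytic site. Rescue by the fragment would be firmer evidence. If every inactive variant fails, a catalytic requirement is more plausible but unproven. For now, write that the lysine mutant did not complement and that the role of catalysis is unresolved.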